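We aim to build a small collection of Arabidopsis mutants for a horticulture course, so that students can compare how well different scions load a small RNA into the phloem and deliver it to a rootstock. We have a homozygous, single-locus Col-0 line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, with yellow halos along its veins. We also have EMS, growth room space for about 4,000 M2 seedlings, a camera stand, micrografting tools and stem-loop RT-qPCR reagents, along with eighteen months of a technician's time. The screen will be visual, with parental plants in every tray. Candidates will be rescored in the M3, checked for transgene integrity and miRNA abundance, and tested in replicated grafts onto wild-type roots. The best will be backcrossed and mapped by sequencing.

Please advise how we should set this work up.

Your halos report silencing in leaf cells near the veins, which is some distance from the phloem delivery you want students to compare. A smaller halo could come from reduced movement, but also from a silenced transgene, poor miRNA processing or weak silencing in the receiving cells. I would expect those other classes to dominate. Your abundance checks and grafts should sort out many of them, so the visual screen remains a reasonable first step, although it will miss mutants affecting only long-distance transport.

The harder case is a scion that makes somewhat less miRNA and therefore delivers less. Dividing root abundance by shoot abundance helps, but assumes that delivery scales proportionally with supply. Without a reference for reduced supply, an ordinary production mutant could enter the course labelled as a loading mutant.

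The root signal can mislead in the other direction too. Scions readily form adventitious roots, and these carry the transgene and express it in their own phloem. A little of that tissue could overwhelm the transported signal, and stem-loop RT-qPCR cannot tell where a molecule was made. A mutant that roots readily could look like an excellent exporter across every replicate.

Background EMS mutations concern me less, since backcrossing and mapping address them. Four thousand seedlings will not saturate the screen, and true transport mutants may be few or absent, but a small teaching collection can make good use of production and response mutants as contrasts.

I would run the screen as planned, allowing roughly eight months to reach confirmed M3 lines and the remainder for grafts and mapping. Include hemizygous scions from a parent-by-Col-0 cross beside the homozygous parent, measuring shoot and root miRNA to see what lower supply alone does. Inspect every union at harvest and discard grafts with scion-derived roots. Describe a line as delivery-defective only when its roots receive clearly less than its shoot abundance predicts.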